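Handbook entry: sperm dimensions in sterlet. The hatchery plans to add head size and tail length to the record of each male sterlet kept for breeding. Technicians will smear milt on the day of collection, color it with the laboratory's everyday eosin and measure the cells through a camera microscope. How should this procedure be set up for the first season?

Compare your stain with unstained cells first. Two-minute eosin swells fresh Russian sturgeon sperm heads, and brief staining leaves poor outlines and faint tails, so sterlet needs checking.

1. Split one sample among eosin, Spermac and an unstained, unactivated phase-contrast mount, to exclude differences between males.
2. Follow Spermac's whole protocol, which works in Russian sturgeon: fix for 5 minutes, air-dry for 15 at 37 °C, stain for 1 each in A, B and C with tap-water washes, and air-dry.
3. Measure about 30 coded heads and tails each, since larger heads suggest swelling and shorter tails missed or broken tips.
4. Keep eosin if it matches unstained cells, and switch if only Spermac does.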